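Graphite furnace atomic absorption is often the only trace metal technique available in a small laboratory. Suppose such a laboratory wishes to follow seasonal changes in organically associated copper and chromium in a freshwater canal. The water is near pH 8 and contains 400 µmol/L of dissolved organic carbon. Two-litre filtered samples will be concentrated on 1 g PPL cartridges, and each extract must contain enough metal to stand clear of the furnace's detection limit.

Whatever the detector, the amount of metal reaching it depends heavily on the loading pH. Take each filtrate to pH 2 with trace-metal-grade HCl, then pass it slowly through a cartridge pretreated with methanol and 0.01 M HCl. After a dilute acid rinse and nitrogen drying, elute with at least 5 mL methanol. Evaporate a known portion and dissolve the residue in 1 M nitric acid for the furnace.

One might omit the acidification for fear of splitting complexes. The larger loss, however, occurs at pH 8, where ionised ligands pass through the sorbent. Neutralising their charge retains roughly four times the organic matter. Even with half as much copper on each unit of carbon, the extract holds twice the copper. Cobalt gains about fourfold and chromium by a factor of tens.

Treat these values as provisional until blank-corrected replicates of canal water at both pH values support them. They do not carry over to mid-estuarine water, where natural pH serves at least as well for copper and nickel. The result measures metal extractable at pH 2 and does not establish its original speciation.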